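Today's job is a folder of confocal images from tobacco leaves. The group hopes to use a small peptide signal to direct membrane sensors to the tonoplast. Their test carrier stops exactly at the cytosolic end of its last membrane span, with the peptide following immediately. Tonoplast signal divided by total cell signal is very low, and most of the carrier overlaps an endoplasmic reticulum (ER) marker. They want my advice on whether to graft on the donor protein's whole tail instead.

A whole tail might work without telling us why. First I need to see whether the carrier lost a neighboring arginine or lysine, since that positive charge helps hold the span in place. Leaving the ER may take both this anchor and the peptide. If it is gone, I'll put that one residue back, with and without the peptide, and image those beside the bare and peptide-only carriers. If only the double addition escapes, I'll suspect the junction. Support comes from just one animal receptor, but these clones are cheap to try.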